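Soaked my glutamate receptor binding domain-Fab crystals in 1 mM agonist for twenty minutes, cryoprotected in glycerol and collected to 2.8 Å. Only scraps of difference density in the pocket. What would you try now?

My first bet is that the agonist washed out, if it wasn't in your cryoprotectant. Repeat with 10 mM pH-adjusted agonist, solubility permitting, in both soak and cryoprotectant, trying one hour and overnight. Step the concentration up if crystals crack.

First, check cleft closure in your current data by refining the lobes separately, then calculate a polder map. A closed cleft may have something bound, possibly copurified glutamate. It might also be empty, with agonist kept out because the lattice or a potentiating Fab holds it shut, even from a distant epitope. An open one suggests low occupancy, or that the lattice or Fab prevents closure.

I'd set up cocrystallization alongside, since longer soaks may not overcome packing. Dialyse the binding domain thoroughly, add 1 to 5 mM agonist before the Fab and microseed from your existing crystals, rescreening if necessary. If the pocket stays empty, check by ITC that the Fab complex still binds agonist.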